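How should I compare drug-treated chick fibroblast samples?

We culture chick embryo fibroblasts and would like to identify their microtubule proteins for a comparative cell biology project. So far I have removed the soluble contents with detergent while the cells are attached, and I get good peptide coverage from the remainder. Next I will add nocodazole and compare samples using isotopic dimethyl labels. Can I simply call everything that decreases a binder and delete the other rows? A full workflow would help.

Your peptides come from everything detergent leaves behind, which includes nuclei and other insoluble material as well as microtubules. While the cells are alive in the drug, proteins can move between these places. The difference you measure is thus the amount gained elsewhere in the residue minus the amount lost from microtubules.

Deleting the other rows could lose you dynein itself. Together with dynactin, BICD2 and LIS1, it can increase after nocodazole while tubulin plunges, apparently by docking on the detergent-resistant nuclear envelope. That fractionation result comes from one human cell line, and the docking is partly inferred for the partners, so test it in chick cells.

Begin by finding a dose that leaves only a few stable microtubules by staining, with 6 µM for an hour as your first try. Add a vehicle group and a 30-minute, 6 µM taxol group.

Make up 100 mM PIPES (pH 6.9), 30% glycerol, 5 mM MgCl2 and 1 mM EGTA, plus 0.1% each of Triton X-100, NP-40, Tween-20 and 2-mercaptoethanol. Leave it on the cells for five minutes at 4°C, remove it, and take up the remainder in 8 M urea. Check that nocodazole reduced tubulin and MAP4 or EML4. Never use dynein to judge loading or drug action.

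Digest, label and mix equal amounts, then work out normalised log2(drug/vehicle) values across replicates. Sort with the strongest nocodazole losses first. Test overlapping windows of ten for excess microtubule annotations, drawing the line where ten successive windows show none. Don't insist on a taxol increase, because that drug dislodges some true binders, including MAP4 and EB3.

Keep a second list of increases as possible relocations, favouring complexes that move together. Leave unchanged proteins unresolved, since weak binders can rinse off. Then image candidates from both lists in treated and control cells, with and without extraction. Look for the increases at the nuclear edge first.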